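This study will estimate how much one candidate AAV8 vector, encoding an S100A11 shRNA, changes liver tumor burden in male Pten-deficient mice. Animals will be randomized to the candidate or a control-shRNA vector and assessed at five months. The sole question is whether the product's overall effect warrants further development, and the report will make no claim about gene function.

Prolonged S100A11 shRNA in this model partly lowers S100A10 protein without altering its mRNA. Assigning outcomes to S100A11 would therefore require liver blots and, for a persistent loss, an in-house test of its consequences, which differ among laboratories for steatosis.

Here the quantity of interest is the vector's total effect, and anything contributed by S100A10 depletion properly belongs within it. No additional arms are required. We will compare tumor volume and tumor number separately between the randomized groups and report both differences as effects of the vector.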